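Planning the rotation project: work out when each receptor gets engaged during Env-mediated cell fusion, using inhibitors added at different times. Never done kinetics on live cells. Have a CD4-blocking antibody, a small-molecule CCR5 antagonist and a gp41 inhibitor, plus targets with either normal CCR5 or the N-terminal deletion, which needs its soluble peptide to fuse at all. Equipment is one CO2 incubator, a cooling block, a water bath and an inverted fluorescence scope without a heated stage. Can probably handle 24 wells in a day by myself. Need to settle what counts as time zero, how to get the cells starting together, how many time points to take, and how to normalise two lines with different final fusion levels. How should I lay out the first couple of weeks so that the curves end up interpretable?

Bind the cells together in the cold, and call the shift to 37°C time zero. Settle dye-labelled effectors onto differently labelled targets for 45 minutes on the cooling block at about 4°C, in HEPES-buffered medium. Add warm medium and put the plate base in contact with the water bath, since an incubator warms too slowly. Keep peptide constant throughout, including in every addition. Stop all wells together by chilling, then image promptly, so you won't need a heated stage.

Spend the first three days on uninhibited time courses, sampling out to three or four hours to find each line's plateau and a peptide dose giving solid rescue, starting around 100 µM. Use separate strips or dishes for different stopping times. Over the next two or three days, titrate each inhibitor on both lines and choose a dose comfortably above complete block, because the deletion may change sensitivity.

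In week two, run one inhibitor per day with both lines side by side. Give each line twelve wells: eight addition times, two uninhibited controls and two with inhibitor present before the cells meet. Start with 0, 5, 10, 20, 30, 45, 60 and 90 minutes, stretching these if rescue is slow, and read at the slower line's plateau. Add inhibitors from warm 10-fold stocks without lifting the plate. Score at least 200 contacting pairs per well from coded images, and allow weeks three and four to reach three independent runs.

For each line and day, subtract the fully blocked background and divide by the background-subtracted uninhibited value. Compare half-times of escape, and report raw fusion alongside.

If rescue is only a few times background, improve it before attempting kinetics. The deletion seems to engage slowly and only with peptide bound, so try two hours at about 27°C with 200 µM peptide throughout, then two at 37°C. Normal CCR5 needs about 18°C to stay unfused. Check each arrest by adding gp41 inhibitor just before warming, which should leave no dye mixing. Receptors engage during this hold, so time your additions from its start, and don't compare half-times across different temperatures.

Expect escape from the CD4 antibody first, then the CCR5 antagonist, then the gp41 inhibitor. These times mark when each drug stops working, which can be later than first receptor contact. Substantial CD4 escape at zero suggests engagement during settling, so shorten that step.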